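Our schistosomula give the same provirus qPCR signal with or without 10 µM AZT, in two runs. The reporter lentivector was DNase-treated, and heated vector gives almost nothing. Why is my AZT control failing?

Most likely you're doing nothing wrong. In intact schistosomula, AZT can leave the provirus signal undiminished even when the vector integrates. Your DNase and heat controls argue against free plasmid, so the transduction may well be real.

The reason is uncertain. AZT needs uptake and three phosphorylations, but nevirapine and integrase inhibitors need no activation and can fail too, so the larvae may exclude or export the drugs. Switching inhibitors is therefore no reliable fix. Keep heated vector as your negative control and sequence vector-genome junctions, which you'd need anyway to call this DNA provirus. Look for multiple distinct sites where the LTR's terminal CA directly meets worm sequence. With those, you can accept transduction despite the AZT result.

The next possibility is that your qPCR detects DNA made inside virions before entry. This is protected from DNase, and heating could remove the signal by preventing particles from binding. Short early products such as R/U5 also largely escape AZT. If that's your amplicon, retest your existing DNA with a late-product assay spanning U5 to the packaging region. You can also compare larvae at two and 48 hours, since new synthesis should raise the signal.

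The AZT stock could also be bad. To check, run the same vector on 293T cells with vehicle, AZT and, assuming an HIV-1 vector, 10 µM nevirapine. Start two hours before the vector and maintain the drugs through harvest. If only AZT fails, replace the stock. If it works, the reagent is sound, but that doesn't show it acts inside larvae.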